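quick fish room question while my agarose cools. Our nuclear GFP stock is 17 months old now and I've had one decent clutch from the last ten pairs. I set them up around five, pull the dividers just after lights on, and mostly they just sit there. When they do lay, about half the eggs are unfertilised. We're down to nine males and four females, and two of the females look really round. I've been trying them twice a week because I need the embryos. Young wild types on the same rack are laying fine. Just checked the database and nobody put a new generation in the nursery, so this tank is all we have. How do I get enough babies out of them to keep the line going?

Outcross your males to those young wild-type females. The old females are probably the main bottleneck, and one or two good clutches will save the line.

1. Rest the males for a week with extra live food, then try weekly. If you still have larvae from that decent clutch, raise them.
2. Set up all nine separately, each with two proven females. Use shallow water, a tilted insert and a plastic plant, and leave them until midday.
3. Keep even poorly fertilised clutches and screen for GFP, expecting half to be positive from a single-insertion heterozygote. Raise 50 to 60 with the right pattern, ideally from three or more fathers.
4. If two rounds fail, ask your facility to do IVF with their sperm and wild-type eggs, and freeze some sperm too. If squeezing yields nothing, dissected testes from one male are the last resort.

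The round females may be egg-bound. Try them with young males, then have someone experienced gently strip them under tricaine. Don't force it, and ask the vet about raised scales, lopsided swelling or lethargy.

Book nursery space and a provisional IVF slot today, and set a reminder to breed the replacements at six to nine months.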